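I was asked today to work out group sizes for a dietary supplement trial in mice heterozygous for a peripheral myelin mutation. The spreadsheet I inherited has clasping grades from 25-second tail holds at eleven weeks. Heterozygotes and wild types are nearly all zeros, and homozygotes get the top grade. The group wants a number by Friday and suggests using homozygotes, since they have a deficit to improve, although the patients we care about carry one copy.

Before switching genotype, I need to know whether those zeros mean anything. Mildly affected mice can keep a wide spread through the opening minute or two and lose it slowly, while most wild types last six minutes. We may have stopped watching before our endpoint appeared.

So Friday's answer will be a pilot proposal. I'll seek approval to film heterozygotes and wild-type littermates for six minutes straight, suspended from a fixed support with their bellies showing, and stop for distress. On coded videos, with landmarks and frames settled first, I'll measure the angle between the hindlimbs at 1–2 and 4–5 minutes.

Each mouse's late angle will be the main outcome. Our wild types will give me the normal range and planning variance, and any genotype gap will show how much a supplement could restore. Then I can calculate group sizes.

I'm borrowing the windows from one model at one age, so I'll plot every minute before fixing the endpoint. I also want rotarod and conduction data before attributing any gap to nerves.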